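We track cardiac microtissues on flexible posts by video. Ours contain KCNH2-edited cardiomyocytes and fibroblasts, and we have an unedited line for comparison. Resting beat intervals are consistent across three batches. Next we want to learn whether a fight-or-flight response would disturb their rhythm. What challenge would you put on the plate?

The usual choice is isoprenaline, but it bypasses sympathetic neurons, which KCNH2 variants can make hyperactive. It may therefore regularize tissue that nerves would upset.

Fuse variant-carrying sympathetic organoids to your microtissues, build unedited counterparts, and allow six weeks. Film a baseline, add 100 nM atropine, and keep filming as you add 30 µM nicotine. Compare interval standard deviations over the first 30 seconds with baseline and controls, looking for extra beats. Confirm coupling in your format through propranolol-reversible acceleration in controls. Mutant irregularity that survives propranolol can still be neuronal.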